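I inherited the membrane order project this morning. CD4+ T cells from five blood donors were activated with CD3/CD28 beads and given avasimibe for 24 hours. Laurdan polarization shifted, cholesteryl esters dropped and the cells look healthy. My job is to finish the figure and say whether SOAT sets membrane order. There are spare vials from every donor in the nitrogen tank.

I can't credit SOAT yet. In these cells avasimibe also suppresses glucosylceramide synthase, although evidence is sparse and the consequences for order are untested. I need plasma membrane hexosylceramide/ceramide, treated over vehicle, for each donor. Consistently getting less than one would flag the synthase.

Then I'll repeat Laurdan, adding eliglustat and a non-toxic pactimibe dose that depletes esters equally. Should only eliglustat reproduce the shift, I'll favour the synthase. Should only pactimibe, with sphingolipids steady, I'll favour SOAT. Both could matter. Borrowing D-PDMP wouldn't settle it, given its own side effects.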